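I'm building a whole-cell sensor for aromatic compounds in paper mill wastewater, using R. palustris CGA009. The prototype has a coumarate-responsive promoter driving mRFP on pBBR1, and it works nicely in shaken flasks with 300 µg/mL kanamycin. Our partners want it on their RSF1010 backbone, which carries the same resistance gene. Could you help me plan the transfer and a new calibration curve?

The usual approach is to keep the antibiotic and simply recalibrate, but that assumes selection works equally well with the new origin. In CGA009, kanamycin can hold pBBR1-mRFP while letting RSF1010-mRFP fall below one copy per chromosome. Your flasks could grow and fluoresce with most cells lacking the sensor.

Build a gentamicin version, insulate its reporter from marker transcription, and select at 300 µg/mL. The evidence for this default is modest, so compare both versions before calibrating.

First, time how quickly each drug stops wild type in your wastewater medium. Plate those cultures without drug and watch ten days for survivors. You want prompt arrest without recovery.

Most importantly, extract total DNA from independent transformants of the finished RSF1010 sensors at mid-exponential phase. Quantify the marker and chromosomal dxs by qPCR, with standard curves at 90–110% efficiency. Reject any version whose marker-to-dxs ratio is below one. Count dark cells by flow cytometry after full induction, including cultures revived from frozen stocks.

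Then calibrate a version that passes, using the same medium and aeration.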